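A hasty reader credits fertilised coral eggs in sperm-permeable containers to neighbouring colonies, because sealed controls show no self-fertilisation. Yet when fertilisation is low, every larva may be selfed. The controls possibly miss this because selfing starts late.

Similarly, the enzyme Sirt4 is assayed by the nicotinamide released as it converts peptides. One peptide also triggers release without conversion, which a peptide-free blank cannot reveal. Both totals hide a second contributor that the control misses.

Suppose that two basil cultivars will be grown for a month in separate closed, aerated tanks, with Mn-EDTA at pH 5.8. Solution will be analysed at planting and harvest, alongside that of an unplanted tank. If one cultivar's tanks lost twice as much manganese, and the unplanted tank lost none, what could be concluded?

A blank-corrected total still includes any side process that the blank fails to reproduce.

| Part | Coral | Sirt4 | Basil |
|---|---|---|---|
| Total | Fertilisation | Nicotinamide | Depletion |
| Target | Outcrossing | Conversion | Uptake |
| Extra | Selfing | Side reaction | Possible other loss |

Uptake could therefore be overstated, and the cultivars misranked. For basil this is a suspicion. In lettuce, the depleted manganese not found in plants ranges from none to over half, and neither chelation nor pH 5.8 ensures recovery. Its fate is unconfirmed, and roots cannot be assumed to hold it.

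Unlike a calibrated enzyme assay, these tanks have no known correction factor. Conclude only that each depletion is an upper bound. To rank the cultivars, sum dry mass times measured manganese concentration across young leaves, mature leaves, stems and roots.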